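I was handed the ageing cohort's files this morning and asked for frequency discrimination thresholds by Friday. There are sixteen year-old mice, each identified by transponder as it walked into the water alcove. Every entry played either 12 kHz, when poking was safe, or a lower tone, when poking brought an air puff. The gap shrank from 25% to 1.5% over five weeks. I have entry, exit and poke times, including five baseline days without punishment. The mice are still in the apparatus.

My first thought is to score every entry, but walking in doesn't mean a mouse wanted water. A mouse that turns straight round would earn a hit or a false alarm without judging the tone. Enough of those would squeeze d′ and raise the thresholds, and we might blame age.

I'll start with the baseline days and plot durations for visits with and without pokes. I expect a broad drinking hump and a narrow pokeless spike within the first few seconds. If there is no distinct spike, I'll keep everything. Otherwise I'll put the cutoff at its far edge, confirm that almost no shorter visits contain pokes, and write it down before seeing any d′.

That one cutoff will apply to both tones, even where the mouse did poke. A mouse that lingers without poking still counts as withholding.

For each mouse at each gap, I'll get H from punished visits and F from the same days' safe visits, both as (pokeless visits + 0.5)/(visits + 1), which keeps scores finite. With z as the inverse normal cumulative distribution, d′ is z(H) − z(F), and the threshold is the gap where it passes 1. I'll also plot the criterion, −[z(H) + z(F)]/2, as I expect more withholding at narrow gaps.

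The catch is that the tone is already playing while the clock runs, so a fast exit could be a correct escape. I'll compare the share removed for each tone, since an excess on punished visits would point that way. Filtering should chiefly lower F, and I won't trust it if H collapses. Friday's table will show filtered and unfiltered thresholds, along with slightly shorter and longer cutoffs.

I'll also look for slower pokes on punished visits, which could reveal discrimination that the counts miss. Today I'll ask for the 25% gap to be restored, because recovery would show that the mice were still following the task.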